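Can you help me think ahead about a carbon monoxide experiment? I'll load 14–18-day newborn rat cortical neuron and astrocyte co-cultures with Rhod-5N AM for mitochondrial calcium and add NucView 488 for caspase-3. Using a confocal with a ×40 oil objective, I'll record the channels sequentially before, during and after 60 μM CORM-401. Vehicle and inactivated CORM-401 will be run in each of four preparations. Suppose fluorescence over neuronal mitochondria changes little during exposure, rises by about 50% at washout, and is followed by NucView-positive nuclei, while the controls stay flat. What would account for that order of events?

I start with what Rhod-5N senses. It binds calcium weakly, so a flat trace can hide modest uptake, while a 50% rise suggests substantial loading.

Without any calcium change, could washout alone brighten it? Focus shifts or flow should also affect the controls. NucView bleed-through is unlikely because the channels are sequential and its signal is nuclear and later.

I also wonder about manganese from CORM-401 interfering with the dye. Relief from quenching should give a dip followed by recovery, however, and direct metal effects should probably appear with the inactivated compound too. Neither is seen.

So I think the likeliest account is real mitochondrial calcium loading as CO is withdrawn. During exposure, CO inhibits cytochrome c oxidase, weakening the membrane potential that drives uptake and the ATP supply that maintains ion gradients. At washout, respiration resumes, probably with a burst of oxidants, and repolarising mitochondria take up calcium. Overload can then promote permeability transition, cytochrome c release and caspase-3 activation, much as in reperfusion injury. The order alone doesn't prove that calcium causes the caspase signal, so I'd test whether inhibiting the mitochondrial calcium uniporter at washout reduces both.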